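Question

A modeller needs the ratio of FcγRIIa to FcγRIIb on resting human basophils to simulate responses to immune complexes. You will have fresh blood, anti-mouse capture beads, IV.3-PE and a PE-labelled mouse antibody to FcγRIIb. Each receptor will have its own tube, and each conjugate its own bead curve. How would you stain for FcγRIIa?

Model answer

Unequal conjugate brightness might seem the danger, but separate bead curves allow for it.

What matters is that two similar proteins must be told apart under saturating conditions. Excess reagent can reach its weaker partner, so some molecules get counted under both names. Here part of the plentiful IIb could enter the small IIa numerator, making the simulated cell too easy to activate.

Since IV.3 can bind IIb at the concentration needed to fill IIa, I would pre-block all IIa tubes. Cells in ice-cold azide buffer would receive a validated Fc block, then unlabelled aglycosylated anti-IIb 2B6 (10 µg/mL, about 15 minutes), then saturating IV.3 with no intervening wash. The IIb tubes must not receive the blocking 2B6. Because evidence from different laboratories is mixed, I would verify the effect by omitting 2B6 from a duplicate. B-cell staining should largely depend on that omission, and monocyte staining should not.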